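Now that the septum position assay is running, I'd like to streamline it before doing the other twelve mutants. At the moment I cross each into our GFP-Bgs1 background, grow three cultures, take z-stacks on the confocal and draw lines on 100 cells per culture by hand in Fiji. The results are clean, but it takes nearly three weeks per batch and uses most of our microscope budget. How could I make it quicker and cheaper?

I'd drop the crosses and the confocal, and stain the original mutants with Calcofluor White for widefield imaging. Septum position needs only the septum and two cell tips, which you can get from one focal plane. That should bring a batch down to about a week. It also removes a possible bias, because GFP-Bgs1 partly suppresses ring sliding and misplaced septa in pxl1Δ, and may do so in other ring mutants. Wild-type septa are already centered, so a tagged control won't reveal this.

Grow cultures to an OD600 of about 0.2 to 0.5 in your usual medium and temperature. Spin down 1 ml gently, resuspend in a small volume with roughly 25 to 50 µg/ml Calcofluor, and image after five minutes using a DAPI filter and a 40x or 60x lens. Take a brightfield image too, and keep the cells in a flat monolayer. Only about 10 to 15% of wild-type cells will have septa, so photograph around 1,000 cells per culture. If timing is awkward, fix in formaldehyde and image everything in one session.

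For analysis, segment the cells with Cellpose or a Fiji threshold, then have a macro find the Calcofluor peak along each long axis. Report its distance from the midpoint divided by cell length. Check the overlays, because software often splits a septated cell in two, and score branched or multiseptate cells separately. If automation proves fiddly, a macro that records three clicks per cell is still much quicker than drawing lines.

Before switching, run wild type and one mutant you've already measured, each with and without GFP-Bgs1, and compare automated and manual scores on the same images. This separates method effects from tag effects. The tag's effect can differ between mutants, so restain the earlier ones untagged rather than pooling the datasets, starting with any that looked mild or normal.

Keep your three independent cultures and 100 septa each, with wild type in every batch, and treat the culture as the replicate. Save the crosses and confocal time for the few mutants where you need to see Bgs1 localization or whether the ring slides. For sliding, use a ring marker and leave Bgs1 untagged.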